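Dear student,

Flat gene expression in cultured gut tissue might persuade you that a stimulus failed. Yet overnight the tissue sheds its villi, the lining's small projections, and the whole detectable response can be poured away with them.

Similarly, a weak alkaloid signal might suggest nearly clean tea. But adding water before acetonitrile extraction lowers that signal, probably because the charged contaminants stay in the unused water layer. Both measurements omit an informative fraction.

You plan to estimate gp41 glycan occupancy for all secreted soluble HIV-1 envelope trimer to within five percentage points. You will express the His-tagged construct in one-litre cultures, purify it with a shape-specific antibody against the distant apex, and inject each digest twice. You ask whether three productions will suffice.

Your plan also throws a fraction away, and repetition cannot average out a consistent omission. Unbound trimers are your shed villi or water layer. If they carry more vacant sites, you will get a narrow interval around too high a value.

Antibodies like yours can lift occupancy by about 20 points or more even at distant sites, possibly because vacancy accompanies faulty folding. That would swamp your margin. Start with three productions, but send half of each through nickel capture and size exclusion, confirming trimer on a native gel. Analyse both halves alike. Report the tag-purified values, and use their spread at each site to decide whether you need more productions.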